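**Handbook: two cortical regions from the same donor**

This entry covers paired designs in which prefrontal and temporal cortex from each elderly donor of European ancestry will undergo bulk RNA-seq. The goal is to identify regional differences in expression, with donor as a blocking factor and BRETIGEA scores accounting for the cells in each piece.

1. Start with every type except oligodendrocyte progenitors (OPCs). Their markers correlate at only about 0.1 in both regions, making the score unreliable. Whether omission improves differential expression is untested.
2. Within each region, compare median pairwise correlations of each type's top 100 markers with expression-matched random genes, to measure shared signal.
3. Correlate estimates from 100 random draws of 25 of each type's top 250 markers, to measure stability.
4. Add OPCs only if their markers reach roughly 0.4, well above random, with stability matching the other five.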